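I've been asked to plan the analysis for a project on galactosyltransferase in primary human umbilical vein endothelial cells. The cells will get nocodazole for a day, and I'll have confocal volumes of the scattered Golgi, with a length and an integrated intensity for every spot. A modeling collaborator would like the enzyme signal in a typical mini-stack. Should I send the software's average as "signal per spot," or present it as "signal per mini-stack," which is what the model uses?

I'll send it as signal per spot, and supply a per-stack value only after checking what the spots contain. Nocodazole can leave endothelial mini-stacks paired as well as single. If a fraction f of my spots are pairs, I undercount stacks, and my average is 1 + f times the true mean per stack. Results differ between labs and the paired fraction isn't established, so a stock divisor such as 1.5 won't do.

Since the model needs stacks, I'll work through these steps.

1. I'll image beads to gauge blur, then plot unbinned spot length against integrated intensity.

2. I'll examine the shape of that plot. One narrow population needs no correction once I've confirmed that it consists of single stacks. A broad continuum means staying with per-spot values or counting resolved stacks. A second population at about twice the length and signal suggests pairs.

3. I'll confirm a subset by super-resolution or electron microscopy. This matters most, because a long spot may be a large single stack, and calling it two would push the amount per stack too low.

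4. If pairs are confirmed, I'll calibrate the single-stack length l on our setup, starting from about 0.6 μm. Each spot of length L gets n = max(1, round(L/l)) stacks. I'll round to the nearest integer, since rounding up with l near the median would turn about half the singles into pairs.

5. I'll sum n within each cell and divide that cell's total spot signal by the sum.

6. This is only the first thing to try, and its accuracy isn't established. I'll compare it with an estimate from single-sized spots alone, and see how far it moves when I vary l and the segmentation threshold.

Any per-stack estimate will go out with that range and my measured pair fraction. Until then, my collaborator gets a column labeled "per spot."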